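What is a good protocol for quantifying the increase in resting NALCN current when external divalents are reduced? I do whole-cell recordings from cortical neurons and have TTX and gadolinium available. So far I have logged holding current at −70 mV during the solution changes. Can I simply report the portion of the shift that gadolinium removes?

You need more voltages first. The portion that gadolinium removes can include a voltage-dependent outward current, also brought on by reduced divalents, which makes NALCN look small or absent around rest. How widely this occurs is unknown, so test your own cells.

With 1 µM TTX throughout and leak subtraction disabled, apply 50 ms pulses every 10 mV between −100 and −50 mV. Subtract the normal-divalent currents from the low-divalent ones, then subtract the equivalent difference obtained in 10 µM Gd³⁺. Call the result D(V).

If D(V) is straight and heads for zero near 0 mV, your holding currents are fine. If it reverses much more negatively, rely on −100 mV, where the outward component appears weakest, and calculate ΔI(rest) = D(−100) × V(rest)/(−100). Check that D(V)/V is steady across your lowest voltages, and do not fit through the contaminated points.

Publish this approximation alongside the direct reading, without calling it an upper limit. It treats NALCN as ohmic, whereas the channel in expression systems can lose conductance at negative potentials, which would make your answer too small.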